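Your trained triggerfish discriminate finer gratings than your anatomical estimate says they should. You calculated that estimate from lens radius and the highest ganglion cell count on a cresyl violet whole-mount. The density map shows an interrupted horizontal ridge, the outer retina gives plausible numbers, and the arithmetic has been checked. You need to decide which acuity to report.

Hold back the anatomical value and check the ridge for weak staining. Behavioural acuity normally falls below the anatomical estimate, so your reversal points to an undercount.

A likely cause is vitreous stuck along the central meridian. It can obscure enough cells to interrupt a streak and cut the peak by half or more, leaving the outer retina unaffected. Recounting that slide more finely will miss the same cells.

Switch between the ridge, its gaps and the outer retina at fixed lamp settings. If central cells look faded, treat those fields as lost data and use a spare retina. Remove its vitreous completely without scratching the cell layer, paying particular attention to the meridian. Dry it ganglion side up overnight in formalin vapour, stain it, and confirm that centre and edge match. Then count about 200 sites, resample the peak at half the grid size and recalculate.

This diagnosis is an inference until you check it. If clean, uniformly stained retinas keep showing the gaps, accept them and seek another explanation for the mismatch.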